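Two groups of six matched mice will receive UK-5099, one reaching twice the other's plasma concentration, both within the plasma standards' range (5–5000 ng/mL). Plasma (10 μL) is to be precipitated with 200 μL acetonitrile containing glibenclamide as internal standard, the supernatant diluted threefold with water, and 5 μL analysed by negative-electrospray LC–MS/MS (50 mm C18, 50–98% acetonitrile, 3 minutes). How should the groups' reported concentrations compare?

Let's start with what protein precipitation and a short C18 gradient are suited to: small, reasonably lipophilic drugs in plasma that dissolve in acetonitrile, retain on the column and ionise readily. UK-5099 fits that description. It is an aromatic carboxylic acid that readily forms an anion, and twenty volumes of acetonitrile should release it from albumin. Glibenclamide is also a lipophilic acid, so we have a sensible internal standard.

The method also relies on leftover plasma components leaving ionisation reasonably consistent. Salts and phospholipids survive precipitation, and glibenclamide may not correct suppression at a different retention time. How much plasma do we inject, though? We dilute 21-fold and then threefold, making 63-fold, so 5 μL contains only about 0.08 μL of plasma. That is a light load, and any suppression shared with the plasma standards is built into the calibration. To erase a twofold difference, we would need the analyte-to-internal-standard response halved in just the higher group. Matched mice give us no reason to expect that.

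Could saturation compress the difference? At the top standard we inject about 80 ng/mL, or 0.4 ng, which is a modest amount. Both groups lie within the calibrated range, where the standards would reveal any curvature.

We should therefore see reported concentrations close to the true total plasma values, with the higher group averaging about twice the lower, allowing for ordinary animal and assay scatter.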